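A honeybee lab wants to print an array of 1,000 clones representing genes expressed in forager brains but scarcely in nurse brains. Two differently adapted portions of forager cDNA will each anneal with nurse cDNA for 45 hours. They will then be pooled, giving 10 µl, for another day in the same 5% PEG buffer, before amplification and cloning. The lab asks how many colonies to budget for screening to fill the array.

If a fraction p of colonies carries forager-enriched inserts, the lab must screen about 1,000/p, with more to allow for duplicates. That calculation assumes there is a PCR product to clone, and this schedule may yield none.

Work backward from a colony. Its insert came from a duplex bearing both adapters, which formed after pooling at a rate proportional to k × a × b. Here k is the reassociation constant, and a and b are the surviving single-strand concentrations from the two portions. For abundant fragments, each falls inversely with the first incubation time. Waiting five times longer thus makes the initial pairing rate about twenty-five times lower. Template can drop below detection, and picking more colonies cannot compensate.

The remaining lever is the effective k, which PEG increases. On pooling, add 10 × (15 − 5)/(55 − 15) = 2.5 µl of 55% PEG to reach 15%, without denaturing. Anneal for 24 hours, dilute, fill in and amplify. If PEG must stay fixed, use an 8-hour first step and budget for a lower p.

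These kinetics cannot predict p, especially for modestly induced genes. Confirm product, estimate p from a pilot plate, and then set the budget.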